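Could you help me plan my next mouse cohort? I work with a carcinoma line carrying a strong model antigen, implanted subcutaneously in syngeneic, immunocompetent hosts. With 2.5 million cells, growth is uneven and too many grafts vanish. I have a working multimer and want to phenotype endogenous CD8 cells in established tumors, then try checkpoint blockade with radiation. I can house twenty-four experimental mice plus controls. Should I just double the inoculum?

Doubling it leaves the likely obstacle, the early CD8 response, in place. I would remove those cells briefly, which can allow tumors to form in all your mice. You should still have your readout: by roughly three weeks, CD8 cells recover, enter tumors in large numbers and express exhaustion markers, probably because antigen remains available as the antibody fades.

1. Pick a validated depleting clone, such as 2.43. Pilot it against an isotype control for take, growth and infiltration, since support comes from one model and recovery may vary by clone.
2. Implant 2.5–5 million cells and give 200 µg of antibody intraperitoneally that day. Twenty-four mice need 4.8 mg plus excess. Dose every group alike except the undepleted controls, and give no second dose.
3. Bleed within a few days to verify depletion, then weekly. Your staining antibody must not be blocked by the depleting one.
4. Collect tumors or start therapy near day 21. If CD8 cells remain low, wait as humane endpoints allow.
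5. Combine your multimer with CD8, PD-1, CD39, LAG-3, TIGIT, Ki67, CD44 and CD62L. Most CD8 cells should be CD44-positive and CD62L-negative. Include CD4 and Foxp3 to capture regulatory cells.
6. Record the fraction of mice with tumors, CD8 cells per gram and interferon gamma after peptide stimulation. Cells with exhaustion markers may still function.
7. Put undepleted mice through the same therapy, allowing extra animals for failed grafts. Compare responses and the residency marker CD103 on tumor-specific CD8 cells.

Please keep that last step. A short interruption of the implantation response can prevent later cures by radiation plus anti-CTLA4, even once blood counts look normal. Starting the combination three weeks after anti-CD8 has not been tested, so you need to check that risk directly. Nor should you assume that the repertoire returns unchanged.

Leave out depletion if your question shifts to initial priming, spontaneous rejection or the period before recovery.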